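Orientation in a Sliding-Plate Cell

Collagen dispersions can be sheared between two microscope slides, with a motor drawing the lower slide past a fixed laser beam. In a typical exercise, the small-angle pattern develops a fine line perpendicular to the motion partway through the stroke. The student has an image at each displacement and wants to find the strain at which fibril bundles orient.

Begin by imaging the empty cell at several positions along the stroke, with the optics and camera set as for the sample. Sliding, like rotating a rheometer plate, brings new glass into the beam. One patch can cast a line that mimics orientation, even under crossed polarizers, and a blank at the starting position would miss it. If blanks show lines, clean the slides and repeat. Mask surviving artifacts identically in all frames before calculating intensity against azimuth. Retain lines that appear in no blank and recur with shear after cleaning and reloading.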